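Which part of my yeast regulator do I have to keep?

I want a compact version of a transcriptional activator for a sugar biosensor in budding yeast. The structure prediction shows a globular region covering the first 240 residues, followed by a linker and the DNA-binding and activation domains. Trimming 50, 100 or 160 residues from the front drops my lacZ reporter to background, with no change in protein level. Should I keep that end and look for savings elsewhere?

Best answer: Your deepest cut is still 80 residues short of the linker. Each variant therefore carries a broken piece of the globular region, which could disable an otherwise working activator while leaving its level unchanged. Three such failures cannot show that you need the region, and a still shorter protein may work.

Place the start codon at two or three positions within the linker so that the whole region is gone. Compare lacZ output with the intact activator and a strain lacking it, and retest any signal in fresh transformants. Decide what to keep after that.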